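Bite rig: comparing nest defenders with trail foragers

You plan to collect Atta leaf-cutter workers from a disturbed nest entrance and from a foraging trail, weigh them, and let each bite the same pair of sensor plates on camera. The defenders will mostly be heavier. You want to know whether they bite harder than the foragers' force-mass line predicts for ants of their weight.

Check the jaw openings before extending that line. Force depends on opening angle, and in one leaf-cutter species at least, bigger workers meet the plates at narrower angles. Allowing for this can move the exponent by around 0.05, or roughly 12% in predicted force over a tenfold mass difference.

1. Standardise readings for sensor misalignment, sensor leverage and bite position.
2. Fit three force-angle models: one optimum for everyone, an optimum per size class, and one optimum with size-dependent muscle stress or curve shape. The third matters because such differences could masquerade as a moving optimum, and a real shift has not been demonstrated.
3. Under each model, divide every force by the predicted fraction of peak force at its angle. Regress log force on log mass and worker role.
4. Compare exponents, and errors on bites withheld from fitting. Reduced scatter alone does not validate an optimum.

If the exponents agree, or one model clearly predicts better with peaks inside your filmed angles, use the simplest best predictor. Otherwise, give the range, and call defenders stronger for their size only if all three corrections support it.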